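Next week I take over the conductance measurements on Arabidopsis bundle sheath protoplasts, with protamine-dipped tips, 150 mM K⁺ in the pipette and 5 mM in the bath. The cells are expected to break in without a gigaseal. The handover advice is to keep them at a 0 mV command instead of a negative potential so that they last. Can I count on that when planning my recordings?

I can expect it to help, though it will not save every cell. The support is informal experience, with no established mechanism. Inward current usually falls and stabilizes at 0 mV, whereas negative holding often lets it grow until the cell is lost. Channels stay open at 0 mV, so I will skip ordinary leak subtraction. I will set the command before contact, budget ten minutes for settling, and return there for 20–30 seconds between sweeps, keeping cells whose background conductance stays steady and leaves the gated current visible.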